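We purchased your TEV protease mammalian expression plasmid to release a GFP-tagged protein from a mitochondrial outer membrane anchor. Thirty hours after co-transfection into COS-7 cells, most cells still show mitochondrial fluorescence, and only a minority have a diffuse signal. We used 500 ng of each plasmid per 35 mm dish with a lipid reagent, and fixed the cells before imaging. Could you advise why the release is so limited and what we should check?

The most likely cause is that many GFP-positive cells have too little protease for the amount of anchored protein. COS-7 cells amplify plasmids carrying an SV40 origin, so the substrate can reach very high levels, and even a small uncleaved fraction looks bright when concentrated on mitochondria. The diffuse cells suggest that cleavage is working in part of the population, provided they are absent without protease.

We suggest keeping the total at 1 µg per dish and trying 250 ng of substrate with 750 ng of protease, and 100 ng with 900 ng. Mix the plasmids before adding the lipid, include a control with empty vector replacing the protease at each dose, and examine the cells at 24 and 48 hours.

Please also image a dish live. Fixation can under-report release because soluble GFP is lost more readily than anchored GFP, particularly with methanol. If you need to fix, use 4% paraformaldehyde for 15 minutes at room temperature. Measuring the ratio of mitochondrial to cytosolic fluorescence will reveal partial release that scoring by eye misses.

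The quickest way to distinguish the causes is an anti-GFP blot of whole-cell lysates, with and without protease. Mostly cleaved protein points to fixation loss, or to the released protein remaining on mitochondria through its own targeting signal or a binding partner. Expressing it without the anchor will test the latter. If it is mostly uncleaved, stain for the protease or co-transfect a soluble cleavage reporter to confirm that it is present in the same cells.

If cells with plenty of protease still show little release, the site is probably poorly accessible. A site directly beside a folded domain can remain mostly uncut even after a day. Confirm its sequence, check that it faces the cytosol, and add about ten flexible residues on each side to separate it from the membrane and the folded protein. A charged spacer such as a FLAG tag is worth trying on the downstream side. Keep the final glycine of ENLYFQG, since replacements tolerated in vitro, such as methionine, can nearly stop cleavage at a crowded site. If delivery remains uneven instead, express both components from one plasmid, or make a stable line with low substrate expression and transfect only the protease.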